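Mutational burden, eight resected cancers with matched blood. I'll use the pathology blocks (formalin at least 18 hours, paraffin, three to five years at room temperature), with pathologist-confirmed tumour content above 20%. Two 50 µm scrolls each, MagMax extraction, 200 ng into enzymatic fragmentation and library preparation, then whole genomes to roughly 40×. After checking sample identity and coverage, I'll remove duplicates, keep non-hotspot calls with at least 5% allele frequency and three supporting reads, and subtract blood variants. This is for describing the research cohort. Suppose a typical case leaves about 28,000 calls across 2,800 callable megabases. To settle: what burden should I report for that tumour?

Dividing 28,000 by 2,800 gives 10 calls per megabase, but that is a burden only if most calls are real mutations. Formalin fixation and years of storage damage DNA, notably by cytosine deamination, which reads as C>T or G>A. Enzymatic fragmentation and end repair of damaged DNA can add hairpin and chimeric artefacts.

None of the listed steps reliably removes these. Blood was never fixed, so subtraction leaves them, and deduplication retains a copy of each damaged molecule. At 40×, three reads already represent 7.5%, so the 5% threshold adds little. Only one position in 100,000 needs to pass falsely to produce the entire count. That is plausible for such blocks, whereas a tumour with roughly 1 to 3 mutations per megabase would contribute only 2,800 to 8,400 calls. Simply raising the threshold would lose real variants, since clonal heterozygous mutations sit near 10% at 20% purity.

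No burden should be reported from this count yet. Ten per megabase is probably a substantial overestimate, possibly severalfold. Examine allele fractions and substitution spectra, apply read-orientation and chimeric-read filters with a panel of similarly processed fixed normals, and validate a sample of calls in frozen tissue or independent, uracil-glycosylase-treated libraries. Then report the corrected burden with its detection limit.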